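Find methane-producing microbes in groundwater DNA after filtering out known contaminants, and you might hastily announce that they live underground. They could have come from the laboratory. The filters were compiled mostly from bacteria, and these organisms are archaea, which the lists scarcely cover.

A negative cancer stain can be equally deceptive. Tumor cells may show no signal for the tail of the protein DLL3, yet a drug aimed at its other end works. Splicing possibly alters the tail alone. For different reasons, both screens can say "nothing here" about a version they cannot recognise.

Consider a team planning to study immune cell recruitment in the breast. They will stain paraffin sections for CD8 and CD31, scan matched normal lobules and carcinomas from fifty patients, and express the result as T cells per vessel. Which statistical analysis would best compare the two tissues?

Beneath the statistics lies a total gathered by one detector across different states, and such totals fall short wherever the target takes an unrecognised form. CD31 is this team's contaminant list or tail antibody. If it skips normal capillaries, healthy tissue gets too many T cells per vessel, and tumors look falsely poor at recruitment.

The denominator therefore comes first. In normal lobules, a majority of capillaries can bear CD36 with no detectable CD31, while cancer vessels tend toward the opposite pattern. Because laboratories have had mixed results, the team should add CD36 to a pilot, discard fat cells, and confirm that newly visible structures contain red cells and connect to known vessels. They can then run a paired analysis, patient by patient, dividing by all validated vessels that carry either marker.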